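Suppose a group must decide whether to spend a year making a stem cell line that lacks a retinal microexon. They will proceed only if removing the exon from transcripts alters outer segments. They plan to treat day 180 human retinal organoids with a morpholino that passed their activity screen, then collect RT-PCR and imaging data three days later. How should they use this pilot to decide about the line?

Question 1. Would normal outer segments on day 3 justify cancelling the line?

No. Morpholino skipping accumulates over four weeks in organoids this old, and with PROM1 exon 4, outer segment shortening becomes clear only at week 4. That timing rests on one oligo and one cell line, but the group should allow for it here. Raising the concentration to hurry things is risky, as toxicity climbs from 25 µM.

Question 2. Could they dose once, wash and wait?

They should not count on it. Skipping does rise after one dose, but whether internalized oligo acts slowly or cells keep drawing it from the medium is unsettled. If the latter is true, washing removes the supply.

Question 3. What pilot would support the decision?

They should apply 10 µM morpholino with 6 µM Endo-Porter weekly for four weeks, treat age-matched organoids with control morpholino, and check lactate dehydrogenase release against untreated ones. RT-PCR at weeks 1 and 4 will show whether their target follows the slow course. They should decide about the line from week 4 images, once substantial skipping is confirmed.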